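A step intended to keep a living sample unchanged can provoke changes of its own. Drugs that stall ribosomes, for example, are used to preserve their contacts with other proteins. Long, strong treatment can reduce the contact signal instead, probably by arresting translation initiation, so brief, mild exposure is preferred.

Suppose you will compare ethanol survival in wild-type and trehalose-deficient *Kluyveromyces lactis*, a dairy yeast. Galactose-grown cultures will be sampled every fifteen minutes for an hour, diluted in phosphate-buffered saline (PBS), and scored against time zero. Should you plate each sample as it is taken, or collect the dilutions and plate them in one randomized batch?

Batching adds a holding period, and cells may go on changing throughout it. The parts match as follows:

- The preserving drug corresponds to PBS.
- Prolonged dosing corresponds to waiting for the batch.
- Lost signal corresponds to lost colonies.

Time-zero samples would wait longest, so any deaths in the tube could shrink the reference count and flatter survival.

Plate as you go, but recognise that speed may not suffice. Lactate-grown *Candida albicans* tps1Δ loses viability within 20 minutes in PBS, apparently by hypoosmotic shock, and normalization fails if stressed and unstressed cells lose different fractions. To learn whether your yeast does likewise, hold both strains, with and without ethanol exposure, for 20 minutes in PBS, growth medium and 1 M sorbitol, then plate. If PBS lowers recovery and sorbitol matches medium, use sorbitol for every sample.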